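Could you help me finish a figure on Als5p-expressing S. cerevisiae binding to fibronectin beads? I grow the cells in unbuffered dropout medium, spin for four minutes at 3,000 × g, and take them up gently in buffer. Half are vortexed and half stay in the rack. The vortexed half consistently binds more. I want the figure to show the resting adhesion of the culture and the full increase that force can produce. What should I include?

The half that stays in the rack has already been through the centrifuge. With Als5p, a single spin and gentle resuspension can raise initial binding about 1.7-fold. Such cells still respond to vortexing, so the experiment looks sound while overstating resting adhesion and understating the full increase. Your figure needs cells that have never been pelleted.

1. Regrow the strain in dropout medium buffered with 50 mM MES at pH 5.5, and use that medium throughout. You can assay an existing culture directly after checking its pH, provided pH control is not essential.
2. Take an aliquot for density and throw it away afterward. Make any dilution gently with matching medium.
3. Swirl only enough to suspend the cells, and divide the culture three ways. Leave U untouched. Spin S as you do now and resuspend it in its own medium. Treat V like S, then vortex for one minute at 2,500 rpm.
4. Slowly pipette 1 mL per tube, in triplicate, and repeat with at least one more culture.
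5. Add about one bead for every ten cells and shake at 170 rpm for exactly ten minutes. Longer shaking risks activating U.
6. Pull down the beads with a magnet and wash gently once. Give them twenty minutes in 1 M NaOH, remove them, and convert OD600 to cells with your own calibration. This includes cells attached to one another.
7. Plot U as resting adhesion and V/U as total inducibility. S/U shows what your old handling added.
8. Include empty-vector cells and an amyloid-impaired mutant, neither of which should activate.

Should you need the separate buffer, do a mock transfer into the culture's own medium and require agreement with U within your chosen precision. Neither slower spins nor a rest has been shown to give baseline values. The pelleting estimate rests on one strain and setting, so rely on your own S/U.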